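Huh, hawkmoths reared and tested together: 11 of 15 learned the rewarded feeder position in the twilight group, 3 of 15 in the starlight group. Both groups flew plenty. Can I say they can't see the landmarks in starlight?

Not yet. You can say that fewer moths learned the position under starlight (73% versus 20%, Fisher's exact p of about 0.009), but not seeing the landmarks is only one explanation. Some nocturnal hawkmoths, such as Deilephila elpenor, can even discriminate colours in starlight, so reviewers will want direct evidence.

I'd first check whether the starlight moths got as many rewards, because flying plenty doesn't mean feeding plenty. If they found the feeder less often, or had trouble hovering and inserting the proboscis, they simply had less training. Count approaches and successful feeds per moth in your existing records. Few approaches suggest trouble finding the feeder or low motivation, while many approaches with few feeds suggest trouble handling it. If feeding was similar, the landmarks become the best suspect, though they might be too fine to tell apart, or visible but ignored.

The quickest experiment is to train moths in twilight, then test the learners at both light levels in balanced order. Use clean, empty, identical feeders and shift the landmarks, scoring where each moth probes first. Moths that follow the landmarks in starlight can see them, which points to a problem during learning. Allow at least 30 minutes of dark adaptation, test at the same point in their night, and give rewarded refreshers between tests so they keep searching.

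If they follow the landmarks only in twilight, try large, bold, high-contrast versions in starlight. Success with those would suggest that visibility limited the originals. To test detection more directly, put an original landmark right at the rewarded feeder and move the pair between trials. Moths that still feed in starlight but choose the marked feeder only in twilight would support your claim well.

Dim the light with neutral density filters so the spectrum stays about the same, and measure it at the landmarks. For now, I'd write that "moths were less likely to learn the feeder position at starlight than at twilight intensity."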